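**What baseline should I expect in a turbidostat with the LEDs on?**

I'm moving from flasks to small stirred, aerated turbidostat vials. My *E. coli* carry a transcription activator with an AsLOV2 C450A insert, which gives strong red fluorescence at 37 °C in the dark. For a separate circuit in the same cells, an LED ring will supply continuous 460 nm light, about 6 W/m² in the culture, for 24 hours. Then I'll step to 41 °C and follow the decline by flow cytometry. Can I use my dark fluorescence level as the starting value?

**Best answer**

Probably not. Expect the signal to have fallen a long way before you touch the temperature.

Using the dark level assumes that losing the adduct-forming cysteine makes the domain blind. C450A is adequate protection while you carry a sample to the cytometer, but sustained blue light can push it into a lit-like state, which means off for your activator. Flavin photoreduction is the suspected cause, and aeration does not guarantee protection. Meanwhile, growth will keep diluting the reporter already made.

1. Start with the dose, which is irradiance times duration. Yours is 6 W/m² × 86,400 s, or about 520 kJ/m². Sixteen hours at that intensity is already enough to switch such hybrids.

2. Pencil in a baseline around a tenth of the dark level or lower. That is extrapolated from heat inactivation, and it would leave little decline for your temperature step to reveal.

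3. Run a shielded vial at 37 °C, an illuminated vial at 37 °C and a shielded vial at 41 °C, all at the same density setpoint.

4. Repeat those conditions with the uninterrupted activator to catch bleaching or stress, and with no activator to find the floor.

5. Put a probe in the liquid. A close-fitting LED ring could add the few degrees that trigger thermal switching.

6. Sample every few hours through the whole day. Neither the minimum dose nor the timing in a reactor is established, so you need your own curve.

7. Divide median fluorescence in the shielded 37 °C vial by that in each treated vial. Cytometry is already per cell, so skip OD normalization. Switching should send the hybrid toward the floor and leave the uninterrupted activator high.

Measure the thermal decline in darkness. If the LEDs are essential, try adding G528A/N538E, which tends to weaken the light response more than the heat response, and validate it over the full 24 hours.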